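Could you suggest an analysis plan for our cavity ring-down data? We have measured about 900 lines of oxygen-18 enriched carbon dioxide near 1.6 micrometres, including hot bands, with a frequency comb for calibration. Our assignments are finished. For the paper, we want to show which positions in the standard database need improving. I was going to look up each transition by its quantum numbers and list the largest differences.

Check the database's labels before that lookup. Many lines in a compilation can bear the wrong P/Q/R branch despite intact positions, intensities and lower states, so your largest differences might just be comparisons between different transitions. The evidence comes from another molecule, so your extract may prove clean.

Begin by obtaining the parent list named in the reference codes, noting which positions are purely calculated. Bring both lists to the same temperature and abundance conventions.

Next comes the step that matters most. Pair fully assigned database lines with parent lines while disregarding branch, upper J and upper parity. Demand the same lower state, positions within 0.005 cm⁻¹ and intensities within a factor of two. Tighten and loosen these limits to confirm unique pairs, then tally agreeing, differently labelled and unmatched lines.

Resolve each disagreement by testing E″ + ν against trusted levels at J″ − 1, J″ and J″ + 1. Check your parsing, then store corrected branches and parities beside the originals.

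Finally, join your measurements on the corrected labels without any wavenumber limit, so that real errors remain visible. Plot absolute residuals logarithmically before and after. Those caused by labels should disappear for strong and weak lines alike.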